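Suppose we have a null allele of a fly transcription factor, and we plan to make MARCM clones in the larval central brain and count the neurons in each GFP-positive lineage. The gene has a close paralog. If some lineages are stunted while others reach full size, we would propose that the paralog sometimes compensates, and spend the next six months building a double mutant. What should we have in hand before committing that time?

You need the genotype of those full-sized lineages, because the whole project rests on them. Central brain neuroblasts in larvae commonly stop expressing an intact tub-GAL80 without recombining. They and their daughters turn green while remaining heterozygous, which looks exactly like compensation.

So stain for your transcription factor and flag every green lineage that contains it. If lingering protein could confuse you, first try a GAL4-independent marker distal to the FRT on the GAL80 arm. A true clone loses it.

Build the cross with one GAL4 and two tub-GAL80 copies, both distal to the FRT on that same arm. This dosage lowers background in reporter lines, though not always to zero, and is your starting point for MARCM. Then count clones in about 20 lobes each from shocked and unshocked siblings of matching age, food and rearing temperature. If unshocked clones are common, add shocked larvae without FLP. Simple subtraction won't do, since leaky FLP makes real recombinants.

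Begin the double mutant on these grounds only when lineages confirmed as null reach full size.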